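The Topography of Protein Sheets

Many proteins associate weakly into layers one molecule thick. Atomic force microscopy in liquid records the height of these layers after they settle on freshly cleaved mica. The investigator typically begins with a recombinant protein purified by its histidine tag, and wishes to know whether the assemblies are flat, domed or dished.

Retain the tag and its linker, and deposit 50–100 ng at about pH 6.5 without divalent cations. Mild acidity gives the histidines enough charge to anchor the sheet to negative mica, probably leaving it slack to curve. Removing the tag can eliminate binding, and forcing adsorption with magnesium and more protein can give misleadingly flat layers. If binding is poor, first lower the pH by half a unit. Experience is confined to one protein family, so confirm that any curvature survives a change of linker.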